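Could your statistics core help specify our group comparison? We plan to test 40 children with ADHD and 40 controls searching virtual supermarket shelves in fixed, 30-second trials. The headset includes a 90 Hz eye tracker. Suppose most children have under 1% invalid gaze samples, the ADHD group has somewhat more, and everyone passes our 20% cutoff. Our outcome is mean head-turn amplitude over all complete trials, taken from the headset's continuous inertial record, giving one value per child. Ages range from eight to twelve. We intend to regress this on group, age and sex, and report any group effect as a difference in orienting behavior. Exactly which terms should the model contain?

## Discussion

Could the extra invalid gaze samples in the ADHD group create a group difference? They could if the outcome came from gaze, since gaps break up fixations and hide saccades. But your amplitude comes from the continuous inertial record. It keeps running when the tracker loses the eyes. Could gaze quality instead hide a difference by removing the most active children? Everyone passes the cutoff, so nobody is lost that way.

Should I adjust for invalid samples anyway? I think not. Large head turns can shift the headset or accompany extreme eye positions, and both can cause tracking loss. That makes the loss a plausible consequence of your outcome. Adjusting for it could remove part of the real group effect.

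What about time on task? Trials last a fixed 30 seconds, so slower searchers do not get longer recordings per trial. The outcome is also a mean, so it does not grow with the number of trials completed. Do I need a random effect for child? No, because each child supplies one value.

Might restlessness contribute to the turns? It might, but differences in how far children turn while searching are still differences in head orienting. Your wording describes behavior and does not claim an attentional mechanism, so I find it reasonable.

That leaves age and sex. Head and eye coordination develops over childhood, and ADHD samples often contain more boys, so both belong. A linear age term should be adequate from eight to twelve. You have no stated hypothesis about interactions, and 80 children would estimate them poorly.

I am confident that you can proceed as planned. Regress mean head-turn amplitude on an intercept, group, continuous age and sex, with no gaze-quality term. Report the adjusted group difference in degrees with its confidence interval.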